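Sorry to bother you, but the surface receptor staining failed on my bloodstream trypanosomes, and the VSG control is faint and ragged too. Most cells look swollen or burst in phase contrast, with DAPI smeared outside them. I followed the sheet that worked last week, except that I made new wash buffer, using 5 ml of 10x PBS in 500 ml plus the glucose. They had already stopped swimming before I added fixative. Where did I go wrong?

It's no bother, and the culprit is the wash buffer: 5 ml of 10x in 500 ml gives 0.1x PBS, so the cells swelled and burst before fixation. That also explains the ragged VSG and escaped DNA.

1. Remake it with 50 ml of 10x PBS and the usual glucose, made up to 500 ml. Check the pH against your sheet.
2. Test a little culture in it for five to ten minutes. The cells should stay slender and swimming. If not, check the stock and glucose, or borrow working buffer.
3. Repeat with fresh cells and the same antibody dilutions, washing gently and fixing promptly.

The burst cells can't be rescued. Remake any fixative, block or antibody dilutions prepared with that buffer too.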